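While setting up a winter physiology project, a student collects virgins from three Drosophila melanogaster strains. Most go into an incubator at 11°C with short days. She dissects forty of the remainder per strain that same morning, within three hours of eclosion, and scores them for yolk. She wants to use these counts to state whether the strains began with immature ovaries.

Question 1. When can one yolk count mislead?

It can mislead when used to judge arrest in young females kept cold under short days. Yolk appears early, becomes rarest around three weeks and then returns without warming.

Question 2. Does that affect these counts?

It does not. These females were dissected just after eclosion and never entered the incubator.

Question 3. How should she proceed?

She should report each strain's fraction with any chamber at stage 8 or beyond, expecting zero, and read absent yolk as ordinary immaturity. One sampling time suffices.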